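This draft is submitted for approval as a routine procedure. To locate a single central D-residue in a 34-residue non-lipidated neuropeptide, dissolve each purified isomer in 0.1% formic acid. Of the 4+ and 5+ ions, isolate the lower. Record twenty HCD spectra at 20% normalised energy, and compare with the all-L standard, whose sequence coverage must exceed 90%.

Approval should wait, because nothing here demonstrates a response to the feature being sought. A procedure qualified solely on a negative control can pass every check while missing every positive.

Coverage may be giving that false assurance about 4+. In a lipidated 31-mer, the lower charge, 3+, hides sites that 4+ shows. Since the mechanism is unknown, neither the number nor the ranking necessarily transfers, but your isomers could wrongly appear all-L. Establish the charge by experiment:

1. Obtain a known position-17 epimer and run it beside all-L at both charges.
2. Divide intensities by the matched-fragment sum and subtract the reference.
3. Look for a significant gain in doubly charged y ions near y17 or y16, one or two bonds C-terminal to the site.
4. Specify the charge with the clearest gain, and hold the unknowns if neither shows one.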